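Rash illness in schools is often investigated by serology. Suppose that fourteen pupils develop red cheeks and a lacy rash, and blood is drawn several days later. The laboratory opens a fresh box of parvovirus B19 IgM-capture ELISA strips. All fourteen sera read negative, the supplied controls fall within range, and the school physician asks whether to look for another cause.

A control vouches only for the reagents it uses. Some positive and cutoff controls are biotinylated IgM, which attaches the streptavidin-enzyme to the well without antigen or detection antibody. Should either reagent fail, these controls still pass while infected children test negative.

Before looking elsewhere, repeat the sera alongside a negative serum and an independently confirmed parvovirus IgM serum, preferably a consistently weak one. Accept the pupils' negatives only if that known positive is detected in the same run. If it is missed, discard the results and use a working lot or another validated assay.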